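A small force deficit in engineered heart tissue looks like evidence of a mild mutation. But the calcium sensor GCaMP6f strengthens phospholamban-mutant tissue, probably by easing calcium stress, while slightly weakening healthy tissue. Giving both the sensor narrows the gap.

Sparse connections in hippocampal slices can be similarly deceptive. Recording pipettes possibly leak nucleotides that suppress transmission as they approach, so connected neurons appear unconnected despite excellent recordings. In the first case, and possibly the second, the measuring tool is also a treatment.

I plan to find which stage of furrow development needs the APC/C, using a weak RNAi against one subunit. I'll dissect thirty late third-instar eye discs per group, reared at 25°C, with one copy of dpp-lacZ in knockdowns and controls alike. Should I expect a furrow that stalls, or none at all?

Both my groups develop with the tool inside them, and compromised tissue can respond to it quite differently from healthy tissue. The reporter stands where the calcium sensor did, with the knockdown as the diseased heart, and an absent furrow could deceive me as a silent synapse does. Neither analogy gives the direction, but with partial APC/C depletion it is toward greater severity, for reasons still unsettled. I may find no furrow and wrongly assign the gene to initiation.

Normal controls won't protect me, since dpp-lacZ can leave them intact while abolishing a furrow that would otherwise form and stall. I'll add driver-only and knockdown siblings lacking the reporter, and score all four groups by Elav and morphology. If the knockdown's effect differs, the reporter chromosome is a modifier. My diagnosis will come from the reporter-free discs, with phospho-Mad staining for Dpp activity.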